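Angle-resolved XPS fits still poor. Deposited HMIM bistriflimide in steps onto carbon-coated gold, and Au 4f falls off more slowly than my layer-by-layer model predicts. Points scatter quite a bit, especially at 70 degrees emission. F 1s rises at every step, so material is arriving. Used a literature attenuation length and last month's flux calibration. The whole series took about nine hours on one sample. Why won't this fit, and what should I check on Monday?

Most likely the liquid isn't growing layer by layer. On carbon it can readily form droplets, perhaps on a thin wetting layer, leaving much of the gold only lightly attenuated. F 1s would still rise at every step. An overestimated flux or an underestimated attenuation length would also give a slow decay, so separate these before refitting.

On Monday I would work in this order:

1. Replot the existing data. Normalize Au 4f to the carbon-coated substrate at each angle, and calculate apparent thickness as minus the attenuation length times the cosine of the emission angle times the log of that ratio, using natural logs and angles from the normal. A flat film gives the same thickness at every angle. Smaller values at 70 degrees, with growth leveling off with dose, indicate islands.

2. Recalibrate the flux with a quartz monitor at the sample position, after the source has stabilized. If thickness is linear in dose and agrees between angles, a scale error is likely. Attenuation data alone cannot separate flux from attenuation length, so also check that your literature value suits the Au 4f kinetic energy in an organic film. About 3 nm is reasonable with Al K-alpha.

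3. Test for changes with time. Nine hours allows both dewetting and X-ray damage. Deposit one intermediate dose on a fresh sample, repeat short scans for an hour, then move to an unexposed spot. Changes at both spots suggest rearrangement, while changes only at the irradiated spot, especially in N 1s shape or the fluorine to nitrogen ratio, suggest damage.

4. Check sample height and repeatability at 70 degrees. Weak signal, alignment errors, roughness and elastic scattering all matter more there, so give those points less weight or fit only up to 60 degrees.

If islands are indicated, fit a wetting layer plus fractional droplet coverage, and constrain it with tapping-mode AFM. For the repeat series, use fewer doses, two angles and fresh spots.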